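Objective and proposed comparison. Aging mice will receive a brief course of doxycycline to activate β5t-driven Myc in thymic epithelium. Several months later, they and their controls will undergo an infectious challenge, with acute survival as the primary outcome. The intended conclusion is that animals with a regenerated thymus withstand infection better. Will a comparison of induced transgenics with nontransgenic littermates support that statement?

The natural first analysis is one survival curve per genotype, perhaps restricted to reporter-positive animals. Neither version isolates regeneration. After a two-week pulse at 9–12 months, about a third of transgenics regain near-youthful thymic cellularity, while the remainder stay at aged levels with similar labeling. With oral Toxoplasma gondii, the enlarged animals survive an acute phase that kills the unenlarged ones, so combining them dilutes the benefit. The study will therefore proceed as follows.

Pilot. Uninfected induced mice and doxycycline-treated littermates will undergo ultrasound of the upper thymus (40 MHz, 6–8 mm depth), followed by cell counting and epithelial reporter staining. About 60% labeling is expected. Much lower labeling in small thymi will prompt a review of induction.

Threshold. Enlargement will mean cellularity exceeding 1.5 times the aged-control mean. Provisional values of 100 million cells and 10 mm³ will be replaced with values from our own calibration of volume against count, and the misclassification rate will be reported.

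Enrollment. We will plan on at least three induced transgenics for each responder required, revising this from the pilot because the rate may differ by colony and schedule.

Classification. Each animal's status will be fixed by ultrasound before challenge. Terminal thymus size will not be used, since infection can shrink the organ, as T. gondii does within days.

Interpretation. Regrowth is not randomized, and its determinants may also influence outcome. The conclusion will accordingly describe an association with acute survival. Later illness will be recorded separately, as responders infected with T. gondii eventually become moribund.

Comparisons. A secondary analysis of all induced transgenics will estimate the average effect of induction. Unless nearly all pilot transgenics regrow, the primary analysis will treat enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls as four distinct groups.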